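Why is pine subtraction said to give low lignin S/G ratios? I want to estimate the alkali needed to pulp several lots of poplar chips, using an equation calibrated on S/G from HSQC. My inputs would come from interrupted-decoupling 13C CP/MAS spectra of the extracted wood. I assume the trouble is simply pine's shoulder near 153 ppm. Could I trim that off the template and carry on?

The shoulder is only one possible cause. Subtracting it may remove real syringyl (S) intensity, but scaling the template at 148 ppm may also count overlapping S as guaiacyl (G). You therefore can't rely on trimming.

The effect itself is clear. Subtraction returns about half the HSQC ratio on average and narrows the spread, so your equation would treat the lots as poorer in S, and more alike, than they are.

Fit the peaks to remove that shortfall. Put S at 153 ppm and G at 148.5 and 146.5 ppm, along with any overlapping neighbors. Refine a typical spectrum, freeze its positions, widths and shapes, and fit only amplitudes for each lot. Divide the area at 153 by the other two combined.

Because labs get differing results, try both calculations on a few lots spanning your range. If they match, either can supply your inputs. If they don't, measure those lots by HSQC and feed the equation from the closer method. If neither comes close, report method-specific trends and leave those ratios out of the alkali calculation.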